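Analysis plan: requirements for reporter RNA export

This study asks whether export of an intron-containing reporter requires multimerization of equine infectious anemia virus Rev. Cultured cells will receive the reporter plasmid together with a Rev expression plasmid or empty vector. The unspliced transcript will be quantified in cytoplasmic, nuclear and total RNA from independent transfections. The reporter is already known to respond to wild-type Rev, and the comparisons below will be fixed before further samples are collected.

The primary comparison will be wild-type Rev against L95D bearing a C-terminal SV40 nuclear localization signal (L95D-NLS), with E109K as a second mutant. Unmodified L95D is excluded because its additional localization defect essentially eliminates activity even where poor multimerization is tolerated.

Immunofluorescence will verify localization, and proximity ligation of differently tagged copies will assess self-association. Wild type with the same NLS will control for the fusion. Short and long Rev-dependent control transcripts will accompany the reporter, and failure on both will be treated as a general defect.

For each transcript and Rev dose, relative activity will be calculated from cytoplasmic RNA as (mutant − no Rev)/(wild type − no Rev). Nuclear and total levels will also be reported, because poorly exported RNA may decay.

Dependence will be inferred when relative activity is clearly lower for the reporter than for the short control. Small L95D-NLS deficits will be considered inconclusive because localization is incompletely restored, as will normal export with E109K alone, which retains some self-association. Since dependence tends to increase with length, conclusions will cover only the transcript assayed.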